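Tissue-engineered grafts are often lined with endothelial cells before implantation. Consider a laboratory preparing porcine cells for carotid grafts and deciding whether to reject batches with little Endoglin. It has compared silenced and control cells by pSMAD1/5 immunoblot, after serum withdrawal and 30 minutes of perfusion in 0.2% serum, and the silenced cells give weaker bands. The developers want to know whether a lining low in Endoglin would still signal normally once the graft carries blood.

Move the comparison into complete medium containing 20% serum, and omit starvation for perfused and static cultures alike. An implanted lining meets abundant BMP9, whereas dilute serum can make cells unusually reliant on ligand capture by Endoglin. The available concentration is the serum fraction multiplied by the undiluted level, approximately 0.5–15 ng/mL. The original perfusate thus held at most about 30 pg/mL, short of the 50 pg/mL at which ALK1 responds half-maximally. The richer medium holds about 100 pg/mL or more. Adding BMP9 reveals whether a particular lot is still limiting.

Next, harvest matched cultures after 30 minutes and 24 hours at low and high shear, such as 1 and 30 dyn/cm², raising flow stepwise for prolonged high shear. The later sample matters because an unchanged early response can conceal a subsequent excess. In human umbilical vein cells kept in rich medium, Endoglin depletion has no detectable acute effect but elevates pSMAD1/5 after a day.

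That pattern has only modest support and cannot be assumed for pig cells or implanted grafts. Any rejection criterion should rest on the laboratory's own rich-medium comparisons at both times.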